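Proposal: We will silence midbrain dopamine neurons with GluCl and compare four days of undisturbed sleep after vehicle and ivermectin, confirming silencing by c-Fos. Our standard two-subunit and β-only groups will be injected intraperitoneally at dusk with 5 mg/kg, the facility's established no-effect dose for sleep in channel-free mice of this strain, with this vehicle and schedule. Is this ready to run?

Review: Reading a cell's function from a drug response always makes me pause, since any independent effect on the outcome can pass for the target's. Ivermectin can mislead in just this way. At 10 mg/kg it adds wakefulness and removes NREM and REM sleep by itself, making the silenced neurons seem sleep-promoting.

For that to happen, however, the dose must alter sleep when the channel is absent. Yours is established not to, under the very conditions you will use, and you add no challenge such as sleep deprivation. Lowering it for safety could cost you the phenotype, since 2.5 mg/kg leaves sleep unchanged even with both subunits. No further dose pilot is needed. Run it at 5 mg/kg as written, and compare the two groups' responses as usual.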